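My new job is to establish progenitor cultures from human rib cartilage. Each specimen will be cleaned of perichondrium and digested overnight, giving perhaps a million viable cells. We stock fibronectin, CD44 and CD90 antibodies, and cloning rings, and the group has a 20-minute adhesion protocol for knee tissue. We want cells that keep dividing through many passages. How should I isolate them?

The easy route would use one nonexclusive trait to collect the cells and another to confirm their identity. Two such tests can agree perfectly while both admit the ordinary majority. For me, that would mean common chondrocytes sticking to fibronectin, acquiring CD44 and CD90 in culture, and being written up as rib progenitors.

Human nasal septum shows the risk. Roughly half its fresh cells can attach, versus about a tenth for joints. Once grown, they can match unattached and unsorted cells for markers and overall growth, and haven't shown better matrix than unsorted cells. Reports aren't uniform, and rib may differ, so this is only a suspicion until I check.

I'll measure attachment in my first digests, using wash counts and microscopy, and stain before expansion as well as after. Across several donors, I'll compare attached, unattached and unsorted cells at the same passage for three-dimensional matrix, and for collagens I and II and differentiation, where septal results are inconsistent. For the isolation itself, I'll plate at low density, ring well-separated colonies, and keep as candidate progenitors only those clones that sustain proliferation.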